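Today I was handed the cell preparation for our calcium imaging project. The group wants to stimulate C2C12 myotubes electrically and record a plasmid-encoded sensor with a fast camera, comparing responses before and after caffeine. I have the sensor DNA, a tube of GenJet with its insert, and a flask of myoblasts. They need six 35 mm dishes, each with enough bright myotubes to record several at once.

I need the same cells to take up DNA and then fuse. The insert would have me transfect them freshly trypsinized, in suspension. That might do for myoblast imaging, but it impairs differentiation, and I would be handing over round cells and a few faint tubes. I can't solve it by making myotubes first, because they transfect poorly.

So I'll put 300,000 cells in each dish and leave them in place until they are around 95% confluent. Each dish needs 2 µg DNA plus 8 µL GenJet, rested for 15 minutes in 200 µL serum-free DMEM. That hardly covers the surface, so I'll remove the old medium and put down 200 µL more serum-free DMEM before dripping it on.

If the dishes go into 37°C at 10:00, I add 2 mL growth medium at 10:20, then rinse and change to differentiation medium at 13:50, after 3.5 hours. Daily feeding follows.

I only know of support for this with a myosin fragment. I'll follow a pilot dish for fusion and sensor brightness before promising a recording date.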